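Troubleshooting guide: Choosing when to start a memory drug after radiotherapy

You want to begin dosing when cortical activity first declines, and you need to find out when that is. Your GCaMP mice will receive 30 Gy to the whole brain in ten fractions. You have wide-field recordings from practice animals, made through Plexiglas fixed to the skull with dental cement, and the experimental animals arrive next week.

Most people would implant, record a baseline, irradiate, and watch for a drop. However, X-rays can degrade the installed window, so you could time your drug to an optical change. Baselines precede that damage and shams never receive it.

Give up the baseline. Randomize age-matched mice to radiation or sham anesthesia, implant both groups after the final fraction, and image at matched window ages. Base dosing on when the groups diverge.

Evidence for the damage is thin and its size is unknown, so track raw fluorescence, reflectance, and vessel sharpness at fixed settings.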